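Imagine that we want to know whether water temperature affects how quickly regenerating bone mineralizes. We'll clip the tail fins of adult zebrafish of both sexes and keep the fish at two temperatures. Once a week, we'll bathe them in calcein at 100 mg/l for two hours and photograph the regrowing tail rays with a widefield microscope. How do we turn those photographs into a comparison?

Start with what lies over the bone. On the lower jaw, calcein also stains the caps of breeding tubercles, and that skin signal comes and goes in adults. You would think about tubercles on a male's pectoral fins as well. Our photographs, though, show the tail fin, a site without those structures, so we use ordinary outlining in both sexes.

Give all the fish the same bath and rinse, with both done at a common temperature. Spread each tail flat, and keep the magnification, illumination and exposure fixed, without saturating the rays. Pick the same rays in every animal, say the second and third from each edge, and trace them from the amputation plane to the end of the labeled bone.

Record the labeled length, which tells you how far mineralization has advanced, and the mean intensity minus nearby background, which tells you how strongly that bone is labeled. Average the rays so that each fish contributes one value per measure each week. Then compare the two temperatures over time, accounting for repeated measurements of the same fish.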